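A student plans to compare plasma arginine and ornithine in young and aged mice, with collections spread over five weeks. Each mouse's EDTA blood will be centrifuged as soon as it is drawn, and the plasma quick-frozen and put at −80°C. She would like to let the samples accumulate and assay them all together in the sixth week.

**1. When can waiting spoil this measurement?**
The concern is unseparated mouse blood. After about two hours on ice, some samples give arginine below 20 µM and ornithine above 150 µM, probably because of that wait.

**2. Does her plan involve such a wait?**
It does not. Every tube is spun immediately, so what waits is quick-frozen plasma at −80°C, which is suitable for later analysis.

**3. What should she do?**
She should collect over the five weeks and assay the young and aged samples together, as planned.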